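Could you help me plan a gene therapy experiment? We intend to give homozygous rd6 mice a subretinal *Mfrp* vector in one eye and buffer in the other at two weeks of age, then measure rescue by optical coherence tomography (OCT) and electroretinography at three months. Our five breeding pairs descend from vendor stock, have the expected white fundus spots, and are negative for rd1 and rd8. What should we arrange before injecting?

First, genotype all ten breeders for *Pde6b* rd10, which vendor-derived rd6 colonies can carry. Your rd1 assay examines exon 7, whereas rd10 lies in exon 13, and the white spots appear with or without it.

Two carriers produce about one-quarter homozygous pups. By six weeks, these have detached retinas and no outer nuclear layer, and by ten weeks they have no detectable scotopic response. You could easily mistake that for injection damage or a failed vector.

1. Sanger sequence *Pde6b* exon 13, reading c.1678C>T on the coding strand. This costs one extra amplicon per mouse.
2. Keep the C/C breeders. For any C/T or T/T mouse, first try a replacement that tests C/C, or outcross and select rd6 homozygotes without rd10.
3. If genotyping is unavailable, scan uninjected litters by OCT at four and six weeks, and retire both parents of pups with severe thinning or detachment. This finds homozygotes but does not identify carriers.

Schedule the injections for litters from confirmed C/C pairs, and compare treated and buffer eyes within each mouse.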